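A normal-sized PCR band can come from a fruit fly with none of the protein under study detectable. After a transposon is excised, a small, distant lesion may be what silences the gene. Keeping only lines with obvious local deletions throws such mutants away.

In hearing research, scalp recordings show whether the brain tracks a fluctuating tone. Some healthy people respond detectably only at one of its flanking frequencies, possibly because neural signals cancel at the central one. In both fields, recognising positives by their commonest signature erases a minority.

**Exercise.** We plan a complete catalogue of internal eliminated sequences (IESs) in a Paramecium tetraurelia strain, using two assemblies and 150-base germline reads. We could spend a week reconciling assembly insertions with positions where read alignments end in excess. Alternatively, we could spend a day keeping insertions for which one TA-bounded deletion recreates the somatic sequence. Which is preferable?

**Solution.** The quicker route lets one signature decide, so real elements lacking it will vanish without further inspection. The single clean deletion corresponds to the shortened band or the central frequency, while read ends offer independent evidence.

Which elements lack the signature is a fact about alignment. Two IESs separated by one or a few retained bases appear as one insertion. Cutting between the outermost TAs also removes the spacer and one retained TA, so both generally fail. The catalogue would fall short, probably by a few percent overall, and understate how closely IESs can lie.

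Take the longer route, and test rejected insertions and read-only sites as tandem pairs. Retrieve or locally reassemble each germline segment. Find two nearby TAs at the somatic junction, then locate those TAs and their spacer inside the segment. Require two TA-bounded parts of at least about 26 bp, counting one TA, whose lengths sum to the net insertion and whose removal restores the somatic sequence exactly. Because AT-rich DNA invites chance matches, confirm each split with reads covering the spacer and outer junctions.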